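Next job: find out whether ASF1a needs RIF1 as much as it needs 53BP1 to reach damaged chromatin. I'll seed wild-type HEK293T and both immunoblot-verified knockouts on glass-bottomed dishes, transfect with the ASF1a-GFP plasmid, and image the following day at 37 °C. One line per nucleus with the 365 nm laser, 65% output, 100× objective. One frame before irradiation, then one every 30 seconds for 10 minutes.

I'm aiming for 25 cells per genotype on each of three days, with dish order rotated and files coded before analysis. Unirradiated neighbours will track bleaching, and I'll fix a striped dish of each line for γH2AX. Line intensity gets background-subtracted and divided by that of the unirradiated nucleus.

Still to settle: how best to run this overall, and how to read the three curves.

Consider what the last cell in a dish goes through. If you film 25 cells one at a time, it waits over four hours for its stripe. With humidity and CO₂ it should be comfortable, but with heat alone, bicarbonate medium turns alkaline within tens of minutes. Use a gassed chamber or HEPES-buffered medium, stripe several nuclei per field, and change dishes within about an hour. Add warm medium gently, because 293T cells detach easily.

That cell has also spent the night making ASF1a-GFP. Could the fusion go somewhere native ASF1a wouldn't? Excess protein could outnumber its partners and dilute the stripe's contrast, but the same fusion is in all three lines. To give a false ranking, it would have to acquire a different recruitment route or be expressed very unevenly. The first is unlikely if recruitment still needs 53BP1, and choosing dim cells of matched starting brightness handles the second.

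After the pulse, chromatin loosens within seconds, and 53BP1 and RIF1 build up over minutes. Ten minutes should therefore capture the dependent rise, though perhaps not its plateau.

Your plan is sound, so run it with those dish conditions and matched expression. Normalise each cell's ratio to its pre-irradiation value, and compare the area above baseline for each genotype by day. Provided that wild type recruits clearly, 53BP1 loss reduces recruitment and γH2AX stripes are comparable, equally lowered knockout curves mean that ASF1a needs RIF1 about as much as 53BP1. That is the likeliest result, since RIF1 acts downstream of 53BP1. An intermediate RIF1 curve suggests that some 53BP1-dependent recruitment bypasses RIF1, while a wild-type curve means that RIF1 is dispensable in this window. A RIF1 curve below the 53BP1 curve suggests an additional, 53BP1-independent role.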